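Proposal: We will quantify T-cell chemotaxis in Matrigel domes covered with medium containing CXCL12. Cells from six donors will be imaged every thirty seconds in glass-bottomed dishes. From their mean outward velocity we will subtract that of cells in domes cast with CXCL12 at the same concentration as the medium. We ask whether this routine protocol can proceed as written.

Review: I would amend it first. Its sole comparator receives the active substance, and nothing tests whether it behaves like an untreated sample. A comparator that evokes part of the response makes the true response look smaller. When pain-activated neurons are tagged in mice soon after an injection, for example, even saline labels some, because handling and puncture excite the same region.

The corresponding risk is that the predosed domes still guide cells. Neutrophils can drift outward from equally dosed collagen, possibly because the matrix takes some attractant out of solution. That is only grounds for suspicion in Matrigel, but a similar drift would be deducted from real chemotaxis and could conceal a modest response.

Please do not equate equal additions with no gradient. Keep the predosed domes for speed, and list their outward velocity separately. Add chemokine-free domes, confirm that they show almost no net direction, and subtract their velocity instead. Also cast domes with CXCL12 under plain medium. If direction follows the chemokine, those cells should move inward, though not necessarily as quickly.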